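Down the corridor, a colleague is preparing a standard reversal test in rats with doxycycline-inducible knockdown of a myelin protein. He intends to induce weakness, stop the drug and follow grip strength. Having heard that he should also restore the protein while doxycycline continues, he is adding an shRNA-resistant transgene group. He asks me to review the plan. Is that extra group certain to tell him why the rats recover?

No. A successful rescue shows that restoring the protein is enough, but a failed one leaves the cause open. The vector might miss the cells that matter or cause harm that cancels its benefit, so failure would not show that doxycycline is responsible.

The group is still worth having. Adult mice with body-wide inducible frataxin knockdown can regain weight and motor ability after withdrawal while brain, heart and muscle stay severely depleted. Whether rats lacking a myelin protein behave similarly is unsettled, but his withdrawal also changes drug exposure and knockdown at once. He should assume that stronger grip alone cannot identify the cause.

Even the frataxin results differ between labs, so he should blot nerve, spinal cord and brain when grip first improves, with wild-type and continued-knockdown rats for reference. That reveals whether strength returns ahead of the protein.

I recommend going ahead with transgene, empty-vector and vehicle groups on uninterrupted doxycycline, balanced for weight and grip. He should start with a low vector dose, measure expression, try titrating toward normal, and compare all three with the withdrawn rats.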